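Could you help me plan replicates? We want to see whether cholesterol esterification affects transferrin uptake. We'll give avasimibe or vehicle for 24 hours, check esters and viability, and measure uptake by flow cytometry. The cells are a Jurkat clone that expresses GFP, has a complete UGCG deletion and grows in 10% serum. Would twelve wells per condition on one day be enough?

Before counting wells, I'd ask whether your drug can stand for one pathway. If an inhibitor also slows a second enzyme that shapes the membrane, every replicate repeats the same misattribution.

Avasimibe has that problem in activated human CD4+ T cells, where it suppresses glucosylceramide synthase, lowering plasma membrane hexosylceramide and raising ceramide. There, you would budget for measuring both lipids and for comparisons with pactimibe, an esterification inhibitor that spares the synthase, and eliglustat, which selectively blocks it.

But the drug needs a working synthase to suppress, and UGCG is the gene that encodes it. Your clone has none, so those additions aren't needed for this purpose. Keep your two conditions and your ester and viability checks, spread the wells over four independent days in triplicate, and compare the paired daily means.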